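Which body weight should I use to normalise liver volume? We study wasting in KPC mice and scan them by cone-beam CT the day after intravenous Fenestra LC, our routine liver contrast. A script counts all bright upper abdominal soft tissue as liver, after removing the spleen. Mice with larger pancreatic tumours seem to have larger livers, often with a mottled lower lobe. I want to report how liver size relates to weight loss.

Best answer: Correct the liver masks before normalising, because that mottled lobe may be pancreatic tumour. Fenestra LC accumulates slowly in spontaneous KPC tumours despite their dense stroma and poor blood supply. After 24 hours, their brightness ranges from that of kidney to roughly that of liver. Your script could therefore add tumour to the liver and create the very trend you see.

1. Confirm each animal's dose and timing. For new scans, start with the supplier's intravenous dose about 24 hours ahead. Suitable settings are 60 kV, 0.8 mA and 1440 projections, which deliver around 6 cGy.
2. Display unmistakable liver and spleen as high-uptake references, with kidney as the low one.
3. Follow the suspect lobe in all three planes. Decide from its shape and position whether it belongs to the liver or is a separate mass pressing against it.
4. Outline any such mass in full, including its darker regions, and remove it from the liver mask. Raising the threshold will not work, because the two tissues overlap in brightness.
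5. Check the assignment by ultrasound or dissection. In a few mice, scan the removed tumour next to liver, spleen and kidney to verify uptake directly.
6. Review follow-up images too, and look for leftover contrast before giving more. A single dose can persist for at least six days, when a bright tumour rim might be mistaken for a liver edge.
7. Recalculate liver volumes and plot them against weight loss. Report absolute volumes and volumes divided by pre-illness body weight, since current weight reflects both wasting and tumour growth.

Do not skip the tissue check. The evidence for tumour uptake is sparse and provides no Hounsfield cutoff. The excluded mass may also contain diseased, noncancerous pancreas, so avoid reporting it as pure cancer volume.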